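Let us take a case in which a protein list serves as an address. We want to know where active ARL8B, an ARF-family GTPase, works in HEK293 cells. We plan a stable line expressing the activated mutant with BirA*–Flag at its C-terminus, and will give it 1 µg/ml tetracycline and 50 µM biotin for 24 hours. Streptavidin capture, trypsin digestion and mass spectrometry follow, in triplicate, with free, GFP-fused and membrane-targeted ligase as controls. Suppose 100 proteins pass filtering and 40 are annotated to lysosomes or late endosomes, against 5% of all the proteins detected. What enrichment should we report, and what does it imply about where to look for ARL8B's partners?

The mass spectrometer reports proteins captured on streptavidin, chiefly those whose exposed lysines came within roughly 10 nm of the ligase during the 24 hours. Naturally biotinylated carboxylases, bead binders and abundant bystanders also appear, but these should be shared with the controls and largely filtered out. The list therefore describes where the fusion protein spent its time.

That makes mistargeting by the tag the first concern. ARL8B attaches to membranes through its acetylated N-terminal amphipathic helix and has no C-terminal lipid anchor to disrupt, so the ligase is at the appropriate end. Overexpression could leave some bait in the cytosol or on other membranes, but that would mostly dilute a lysosomal signature. To mislead, the tag would have to create lysosomal targeting of its own, which is implausible when the same ligase is present in the controls and native ARL8B is already known to occupy lysosomes.

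A second possibility is that the fusion is simply being degraded in lysosomes, or labels any membrane it meets. Labelling requires folded ligase and ATP, so an acidic, proteolytic lumen is a poor source of signal, while the membrane-targeted control helps remove general membrane neighbours. If the bait had no preference for these organelles, about five of the 100 proteins would carry the annotation. Modest biases in annotation or filtering would not raise five to forty.

The enrichment to report is 40% divided by 5%, or eightfold, relative to all detected proteins. It places active ARL8B mainly at the cytosolic face of lysosomes and late endosomes, and that is where to look for partners, including tethering factors and motor adaptors. The forty proteins are neighbours whose direct binding remains to be tested, and the other sixty may include real effectors recruited from the cytosol that lack a lysosomal annotation.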